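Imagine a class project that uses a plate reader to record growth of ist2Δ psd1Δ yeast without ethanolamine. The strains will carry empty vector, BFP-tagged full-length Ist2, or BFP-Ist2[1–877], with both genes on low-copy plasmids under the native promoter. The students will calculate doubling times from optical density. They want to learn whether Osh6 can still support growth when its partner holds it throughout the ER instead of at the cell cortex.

**1. If the 1–877 strain grows poorly, does that show that Osh6 must be at the cortex?**

It does not. In cells lacking Ist2, this tagged truncation mislocalizes and appears aggregated, even with modest expression. Poor growth could come from having too little working protein, and optical density cannot distinguish that from having Osh6 in a new place. The truncation has not behaved alike in all labs, so the students must find out what theirs does.

**2. What should they do before filling the plate?**

They should build one more construct, the truncation ending in a CAAX motif, with the same promoter and vector. This lipid anchor restores normal localization. It is a localization control only, since it returns the tail to the plasma membrane.

Next comes the deciding step, which is to image several ist2Δ transformants beside full-length Ist2, with an ER marker. A usable truncation is spread evenly through the ER, including the ring around the nucleus. If it is, they should confirm that it is intact, for example by immunoblot, and that tagged Osh6 follows it. Without access to a microscope, they should not rely on this construct.

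If the signal is clumped, faint or elsewhere, the first things to try are a different tag, a different cut point, or residues 704–761 grafted onto another ER protein. These are untested and need the same inspection. They should try several graft positions, because the region recruits Osh6 poorly when it lies beside the transmembrane domain in a long Ist2 tail.

**3. How should they then run and interpret the assay?**

They should preculture with 2 mM ethanolamine, wash the cells and record growth without it. Full-length Ist2 is the positive control, and the binding mutant Δ736–743 is the negative control. Recruitment should be scored by microscopy, separately from growth. They can assign a growth difference to Osh6 relocation once the construct is shown to be intact, in the general ER and recruiting Osh6 there.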